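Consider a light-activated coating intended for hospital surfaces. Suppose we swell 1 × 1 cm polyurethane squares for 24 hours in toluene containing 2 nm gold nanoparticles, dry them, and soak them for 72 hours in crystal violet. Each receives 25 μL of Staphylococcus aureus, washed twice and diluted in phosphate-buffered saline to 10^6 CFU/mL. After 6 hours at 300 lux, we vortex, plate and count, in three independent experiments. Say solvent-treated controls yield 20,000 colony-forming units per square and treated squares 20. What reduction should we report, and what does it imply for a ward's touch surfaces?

We should report a 3-log reduction, or 99.9%, against solvent-treated controls for washed S. aureus in buffer after 6 hours at 300 lux, but we cannot assume that a ward would see the same. The fall from 20,000 to 20 colony-forming units is a thousandfold, and the controls retain about 80% of the 25,000 applied, so the killing is convincing under these conditions.

Does the clean buffer flatter the coating? It very probably does. Illuminated crystal violet generates reactive oxygen species that act over very short distances, and in our droplet there is little besides bacteria to consume them. On a touched surface, bacteria sit in protein, skin oils and other residues that can far outweigh the cells, scavenge those species, bind released dye and separate the bacteria from the coating. We should expect less killing there, possibly much less, although these counts cannot tell us how much. Before claiming a benefit for wards, we should repeat the test with albumin or serum added, including inocula dried onto the squares.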